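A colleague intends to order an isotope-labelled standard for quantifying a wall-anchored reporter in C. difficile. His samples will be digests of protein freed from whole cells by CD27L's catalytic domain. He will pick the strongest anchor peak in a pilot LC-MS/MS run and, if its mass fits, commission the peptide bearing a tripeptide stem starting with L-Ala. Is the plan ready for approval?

No, because he risks buying the wrong isomer. Stems released this way begin at D-Glu, despite the amidase annotation, and the main one ends in alanine while matching the tripeptide's 372.164 Da exactly. That is established for one overexpressed, tagged protein in one strain, so he should search both forms and read his own fragments.

Glu loss (129.043 Da) with Ala retained, plus an 89.05 Da loss, justifies the Glu-first standard. Only the predicted losses of 71.037 or 200.080 Da instead justify his design. Hold the purchase until the fragments agree.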